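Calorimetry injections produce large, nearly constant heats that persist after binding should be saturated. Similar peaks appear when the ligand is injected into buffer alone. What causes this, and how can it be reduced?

The likeliest cause is a mismatch between the syringe and cell solutions. Since the peaks also appear without protein, you are seeing heat of dilution or mixing. Check these in order:

- DMSO or another cosolvent may differ, and even a few tenths of a percent produces substantial heat. Add the same concentration to both sides, ideally within 0.05%.
- The ligand may have shifted the pH, especially if it is an acid, a hydrochloride or a TFA salt. Measure both solutions, match them within 0.05 units, and consider 50 mM buffer.
- Salt, glycerol or reductant may differ. Dialyze the protein and dissolve the ligand in the final dialysate, desalting the ligand first if necessary.
- Ligand aggregates may be dissociating, although these heats usually shrink through the run. Lower the concentration, or put the ligand in the cell and inject protein.

To distinguish these, check the pH, then inject ligand-free syringe buffer, including any DMSO, into cell buffer. Large peaks implicate the buffers, while small ones point to the ligand or its counterions. If water into water also gives large peaks, clean the cell and syringe.

Once the background is small and steady, subtract the ligand blank or fit a constant offset. Keep some dialysate for rinsing the cell before loading, since leftover water creates its own mismatch.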